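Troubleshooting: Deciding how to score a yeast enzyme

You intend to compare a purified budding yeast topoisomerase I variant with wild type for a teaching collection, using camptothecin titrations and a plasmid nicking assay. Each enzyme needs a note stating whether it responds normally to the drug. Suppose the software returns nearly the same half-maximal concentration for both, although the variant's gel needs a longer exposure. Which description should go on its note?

A cleavage midpoint is relative to the enzyme's own maximum, so matching midpoints can conceal very different amounts of broken DNA. Resistant E. coli gyrase escapes notice this way with gepotidacin. The pattern is not established for yeast or camptothecin, so check your enzymes directly.

Run equal enzyme concentrations to saturating drug and image them together. Calculate nicked DNA as a percentage of input, then remove each enzyme's drug-free background. Treat a collapsed net plateau as evidence of resistance, and note a normal response only if both plateau and potency largely match wild type.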